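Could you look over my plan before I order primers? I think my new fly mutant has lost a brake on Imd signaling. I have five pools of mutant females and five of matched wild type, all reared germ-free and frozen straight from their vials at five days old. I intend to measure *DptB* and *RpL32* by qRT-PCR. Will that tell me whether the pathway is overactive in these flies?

Yes, order those primers. Diptericins can overlook a missing brake six hours into a strong *Providencia rettgeri* infection, when you would need *Attacin D*. Some challenges also add Toll input to a transcript, masking repressors of Relish-only transcription. Your flies met no microbes, so *DptB* has plenty of room to rise.

Subtract each pool's *RpL32* Ct from its *DptB* Ct, subtract the wild-type mean of that difference, and report 2^(−ΔΔCt). Experience with these markers varies among labs, so verify that your assay detects induction in infected wild-type RNA.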